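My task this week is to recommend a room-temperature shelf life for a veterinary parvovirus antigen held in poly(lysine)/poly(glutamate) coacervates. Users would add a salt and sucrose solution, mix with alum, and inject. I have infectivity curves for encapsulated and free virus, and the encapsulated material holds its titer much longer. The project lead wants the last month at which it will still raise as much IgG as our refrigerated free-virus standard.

There may be no such month. Reading a date from the infectivity curve assumes that the product matches the standard on day zero, and I should expect it to start lower. The released dose still contains polypeptides, which may shield epitopes or take up room on the alum. I cannot credit them as a bonus adjuvant. Nor does the free-virus curve locate the end of its antibody response, since virus that has lost infectivity can remain immunogenic.

The starting comparison therefore comes before any more storage work.

1. I will agree with the lead on the smallest acceptable IgG ratio relative to the standard.
2. I will arrange a mouse pilot using fresh, unheated material. Its groups will receive the standard, the standard in release solution, the standard in release solution with polypeptides, or the released product, all at equal antigen and alum doses. Another will receive only polypeptides. Neighboring groups will show what vehicle, polymer and encapsulation each contribute.
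3. Alongside it, I will check the injectable material for droplets and assay both phases for antigen. I will test for masking through antibody binding in solution at matched capsid levels.
4. I will measure alum uptake after centrifugation as 1 − (supernatant antigen / total antigen), with an alum-free blank to account for settling droplets.
5. From serum dilution curves against native antigen, I will calculate the product's geometric mean titer divided by the standard's, with a confidence interval.
6. If the lower bound clears our margin, I will test aged samples and base the date on how long they keep clearing it. If there is a deficit, I will try polymer removal or shorter chains. Both are untested and would need new antibody data.

For now, I will report that no shelf life can be assigned. My expectation rests on sparse evidence that gives a direction only, and lower IgG would not by itself establish lost protection.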